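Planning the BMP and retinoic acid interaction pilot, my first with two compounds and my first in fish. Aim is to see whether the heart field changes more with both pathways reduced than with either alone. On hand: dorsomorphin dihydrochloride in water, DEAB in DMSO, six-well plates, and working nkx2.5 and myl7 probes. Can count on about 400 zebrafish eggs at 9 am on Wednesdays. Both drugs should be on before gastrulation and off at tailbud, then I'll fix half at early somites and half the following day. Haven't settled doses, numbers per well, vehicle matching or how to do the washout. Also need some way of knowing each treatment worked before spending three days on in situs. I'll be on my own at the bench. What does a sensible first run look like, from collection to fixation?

I'll run six wells: dorsomorphin at 0, 5 and 10 μM, each with and without 5 μM DEAB, all at 0.1% DMSO. Two dorsomorphin doses improve my chances of a partial effect that leaves room to see an interaction. Every group gets dechorionated first, since chorions can greatly weaken the dihydrochloride's effect at these doses.

I'll collect a 20 minute spawn at 9 am and keep it at 28.5°C. At noon, I'll swirl it in 0.5 mg/ml pronase until the first chorions collapse, wash three times in E3, and sort 45 stage-matched embryos per well, on thin agarose to prevent sticking. At sphere, about 1 pm, I'll replace the medium with 6 ml of premixed treatment in E3, keeping the fragile embryos submerged, and cover with foil.

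Tailbud falls around 7 pm. Each group gets three 5 minute washes and a fresh dish, using its own wide, fire-polished pipette, with agarose-coated dishes laid out beforehand so I can manage alone. I'll fix 20 per group at 6 to 8 somites for nkx2.5, around 9 to 10 pm, and 20 at 24 hpf for myl7, staging by morphology. Both go into 4% PFA overnight at 4°C, then methanol.

Dorsomorphin should give elongated embryos at tailbud and ventral tail fin loss next day. For DEAB, I'll keep the spares to 72 hpf and look for small or absent pectoral fins and swollen hearts. Washout may soften that, so I'll also leave a dish of surplus embryos in DEAB throughout. If either drug alone shows nothing, I'll double its dose next Wednesday before starting any in situs.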